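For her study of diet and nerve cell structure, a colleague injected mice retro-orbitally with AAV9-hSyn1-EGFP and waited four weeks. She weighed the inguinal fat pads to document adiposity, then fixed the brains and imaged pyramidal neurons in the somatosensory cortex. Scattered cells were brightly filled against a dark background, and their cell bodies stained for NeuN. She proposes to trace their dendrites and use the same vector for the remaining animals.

Her plan is reasonable. This vector and route deserve suspicion when the structures being imaged are axons within inguinal white fat. There, hSyn1 can miss the tyrosine hydroxylase-positive and CGRP-positive populations despite local synapsin expression, and anti-GFP staining does not bring them back. EF1α with counterstaining is the better starting point for that job, although findings vary between labs and anyone attempting it should check overlap with both markers.

Here the fat was only weighed. The fluorescence measurements come from cortical neurons, in which hSyn1 is a well-established promoter. Scattered labelling is expected because only a limited amount of intravenous AAV9 reaches adult brain neurons, and the separation helps when tracing single cells. Moving to a ubiquitous promoter could add unwanted glial signal.

She should keep the vector, hold dose and expression time constant, and select well-filled cells from the same cortical layer. She can then trace them blind to diet, exclude badly truncated arbors, and treat the mouse as the experimental unit when comparing groups.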